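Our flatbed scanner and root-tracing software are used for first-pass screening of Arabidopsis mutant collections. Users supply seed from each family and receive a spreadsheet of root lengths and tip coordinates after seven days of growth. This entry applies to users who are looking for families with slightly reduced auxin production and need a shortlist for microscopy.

1. Rack plates vertically, because horizontal growth masks weak deficiencies however good the scan.
2. Give three dark days, then four continuously lit days. Grown upright this way, even wei8 (taa1) develops severe gravitropic and meristem defects resembling those of wei8 tar2.
3. Shortlist by downward base-to-tip distance divided by root length, since wandering lowers this ratio.
4. Include wild type and wei8 on every plate, because the supporting evidence is narrow. If they look similar, adjust orientation and lighting before rejecting any family.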